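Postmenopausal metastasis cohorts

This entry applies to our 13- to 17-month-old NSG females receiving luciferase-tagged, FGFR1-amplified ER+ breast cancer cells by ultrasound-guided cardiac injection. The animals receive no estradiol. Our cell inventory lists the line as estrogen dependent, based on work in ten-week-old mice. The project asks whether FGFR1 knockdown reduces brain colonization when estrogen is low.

1. Prepare for body metastases in nearly every control animal. The inventory label describes young hosts, and old mice can support growth inside and outside the brain without estradiol.

2. Write systemic humane endpoints before injecting, including for ovariectomized animals. Removing aged ovaries does not reliably restrain disease, and body burden may end follow-up early.

3. Pilot aged intact and ovariectomized groups beside young ovariectomized groups with and without estradiol. This distinguishes age from hormone supply and checks a pattern documented in few lines.

4. Divide the affected survivors needed by the product of survival and incidence, using aged rates. Roughly a third of the mice may die of age-related causes.

5. Quantify head and body separately for several months, against tumor-free background. Knockdown may affect both regions in old mice even if it affects only the brain in young ones.

6. Verify sites through ex vivo organ imaging and blinded brain lesion counts, because live imaging locates tumors poorly.

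7. Report the outcome as growth without supplementation, since estrogen sources outside the ovaries remain.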